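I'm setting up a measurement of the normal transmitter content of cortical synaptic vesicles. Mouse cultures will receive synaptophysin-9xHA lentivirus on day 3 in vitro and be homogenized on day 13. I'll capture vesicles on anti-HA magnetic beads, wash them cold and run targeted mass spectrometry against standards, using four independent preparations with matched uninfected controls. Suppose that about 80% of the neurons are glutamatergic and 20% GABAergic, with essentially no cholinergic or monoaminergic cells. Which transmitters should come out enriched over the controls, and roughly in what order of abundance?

Expect glutamate first and GABA second, with glutamate roughly several times more abundant given your 4:1 mix of neurons. Acetylcholine and monoamines should stay at background.

Extra tagged synaptophysin could conceivably disturb the vesicles, but filling depends on the proton pump and the transporters VGLUT and VGAT. Synaptophysin is already very abundant on vesicles and mainly influences their recycling, so a modest effect would be shared by both types. Reversing the order would take a severalfold, selective loss of glutamate, which there is no reason to expect.

The prediction holds: both will be enriched, with more glutamate than GABA when quantified against your standards, although their fold enrichments also depend on each one's background.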